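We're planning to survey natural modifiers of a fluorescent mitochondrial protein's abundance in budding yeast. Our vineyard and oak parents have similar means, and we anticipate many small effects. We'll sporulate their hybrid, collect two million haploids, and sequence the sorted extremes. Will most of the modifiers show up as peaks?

Your cells will inherit modifiers in long linked runs, and opposing contributions measured together tend to erase each other. In crawling worms, undulation can rise while turning falls, leaving total bending almost flat. Likewise, an oak allele that raises abundance could mask a nearby oak allele that lowers it. You may miss many modifiers, and similar parental means offer no reassurance.

Extra meioses before selection can give you more peaks as well as tighter ones, probably by breaking up those combinations. Put a large, unselected spore population through two further cycles of random mating and sporulation, then sort about 100,000 cells per 5% tail. Experience elsewhere is mixed, so check for a reproducible gain over your original design at equal false discovery rates. Invest in this before repeated sorting, which does little to expose masked alleles.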